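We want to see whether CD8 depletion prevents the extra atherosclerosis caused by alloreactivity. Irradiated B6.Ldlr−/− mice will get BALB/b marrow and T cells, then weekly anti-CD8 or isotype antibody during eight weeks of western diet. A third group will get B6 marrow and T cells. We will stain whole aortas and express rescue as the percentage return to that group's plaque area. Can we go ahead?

Look at where your scale puts zero. It assumes that animals reconstituted from another source show what yours would be like without the insult. But cells keep their inherited behaviour after transfer, so each source can set its own baseline.

Your reference mice get their macrophages from susceptible B6, and everyone else gets theirs from resistant BALB/b. Probably for that reason, BALB/b grafts can produce less plaque than B6 grafts even as their T cells add to it. The excess that you hope to prevent could then be negative, making percentage rescue meaningless. Not every lab finds the same pattern, so measure it yourself.

Define the excess within one donor: five million BALB/b marrow cells plus five million T cells, against that marrow alone. Split both groups between anti-CD8 and isotype. First confirm that T cells increase plaque in the isotype mice, then ask whether depletion narrows that gap. You need the treated marrow-only mice because limited evidence suggests that depletion reduces their plaque too, so some benefit may be unrelated to alloreactivity. Finally, give your B6 group a marrow-only partner, and use that pair solely to check that added T cells have little effect without a mismatch.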